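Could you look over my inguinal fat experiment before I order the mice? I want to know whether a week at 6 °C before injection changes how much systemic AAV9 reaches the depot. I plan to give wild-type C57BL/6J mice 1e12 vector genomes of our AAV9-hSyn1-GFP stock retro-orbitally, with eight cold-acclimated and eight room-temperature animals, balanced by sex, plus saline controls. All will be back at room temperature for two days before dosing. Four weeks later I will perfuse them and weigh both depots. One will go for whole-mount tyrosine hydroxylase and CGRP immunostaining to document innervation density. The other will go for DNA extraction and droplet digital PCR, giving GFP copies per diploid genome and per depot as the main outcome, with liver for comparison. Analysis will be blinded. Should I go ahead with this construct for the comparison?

The synapsin promoter looks odd for a fat experiment, but your main outcome is DNA. The capsid decides where the vector goes, and droplet digital PCR counts the GFP sequence whether or not it is transcribed. It also doesn't matter that the neurons supplying the depot have their cell bodies in distant ganglia, because you are staining for tyrosine hydroxylase and CGRP and aren't relying on GFP to show the fibres. If anything, a mostly silent construct helps, since it lowers the risk of immune cells removing transduced fat cells for making a foreign protein.

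I did wonder about the denominator. Adipocytes supply only some of the nuclei in that depot, and the rest belong to stromal, endothelial and immune cells, including those in the lymph node. Cold can shift those numbers, so copies per diploid genome could move with no change in delivery. But you are also reporting copies per depot, which should expose that. Perfusion and the four-week wait make vector left in the blood an unlikely contributor, and liver gives you a reference for a poor injection or a body-wide difference. Two days at room temperature should remove most of the acute cold effect on blood flow while leaving much of the remodelling in place.

The wait does affect what you count. AAV genomes persist mainly as episomes, so those in long-lived adipocytes should tend to stay, while those in macrophages or dying cells are more likely to be lost. Your cold-treated depots will be reverting during those weeks, and any vessels or stromal cells that regress could take their vector with them. Beige adipocytes can simply whiten and keep theirs, so I expect much of the signal to be stable, though I'm less sure that losses will be equal between groups. That would be just as true with another promoter, so it gives you no reason to make a new stock.

Yes, go ahead with this construct and order the mice. I'm confident it suits the comparison. My one precaution is to describe the outcome as vector genomes delivered and retained at four weeks, because a difference at that point cannot be assigned entirely to how much first arrived.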